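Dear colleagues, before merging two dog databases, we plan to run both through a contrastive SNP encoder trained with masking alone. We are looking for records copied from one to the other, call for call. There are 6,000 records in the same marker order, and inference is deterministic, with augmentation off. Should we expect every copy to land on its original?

Yes, after considering one feature of the training. Views that differ only by marked gaps probably encourage a network to recognize individuals at the expense of ancestry. Such encoders assign new dogs to clades considerably worse than those trained with allele flipping, and yours may well share that weakness.

It cannot affect your search, however. Identical inputs to a deterministic function give identical outputs, so even a dog placed in the wrong clade will have its copy in the same wrong spot.

Use the encoder as it stands. Embed both databases and list the records whose coordinates coincide to numerical precision. Every exact copy will be on that list.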